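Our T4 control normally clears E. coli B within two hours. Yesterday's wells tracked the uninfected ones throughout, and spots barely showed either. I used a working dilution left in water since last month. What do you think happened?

Most likely your working dilution lost its titre. T4 keeps well as a concentrated stock in buffer, but plain water lacks the salts that stabilise the particles, and at low concentration a sizeable fraction can stick to the tube. Weak spots alongside normal growth fit too few viable phage, and show that the problem isn't just the plate reader.

To check, make fresh tenfold dilutions of the parent stock in SM buffer, down to 10^-8, and dilute the old working tube the same way. Spot 10 µL of each, including the undiluted samples, on one lawn of fresh E. coli B and incubate overnight at 37 °C. If the parent is near its recorded titre and the water tube is far below what it should contain, you have your answer. You can rerun the liquid control the same day with fresh phage at your usual MOI, or about 0.1, on log phase cells at an OD600 near 0.2.

If the parent looks weak too, suspect the host next, since a mixed up, contaminated or resistant culture would spoil both assays. Restreak E. coli B from the freezer and test again. If the titre is still low on those cells, the parent has declined, so grow a new lysate from a single plaque or open an archived aliquot. If both tubes titre normally, look at yesterday's culture and medium. T4 lyses stationary cells poorly, and some strains need tryptophan to adsorb, which matters if you recently moved to a minimal medium.

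From now on, keep the concentrated stock at 4 °C in SM (100 mM NaCl, 8 mM MgSO4, 50 mM Tris at pH 7.5 and 0.01% gelatin), and make working dilutions on the day. Repeat any negatives from yesterday's plate, since it had no working positive control, and retitre any other phages you have stored in water.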